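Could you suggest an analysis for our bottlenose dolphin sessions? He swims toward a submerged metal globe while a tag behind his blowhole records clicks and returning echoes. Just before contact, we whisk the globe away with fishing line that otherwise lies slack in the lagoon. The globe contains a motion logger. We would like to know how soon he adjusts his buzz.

A globe on slack line shakes and rotates before it goes anywhere, and its echo barely changes meanwhile. The logger can therefore start about a tenth of a second early, enough to rival the reaction time. Build an echogram by aligning the tag's echo envelopes on each outgoing click. Keep pulls where the globe's range forms a sharp V, and time the buzz adjustment from its point, where closing becomes receding. Use the logger to rate how hard you pulled, as RMS acceleration without gravity over the first 500 ms.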